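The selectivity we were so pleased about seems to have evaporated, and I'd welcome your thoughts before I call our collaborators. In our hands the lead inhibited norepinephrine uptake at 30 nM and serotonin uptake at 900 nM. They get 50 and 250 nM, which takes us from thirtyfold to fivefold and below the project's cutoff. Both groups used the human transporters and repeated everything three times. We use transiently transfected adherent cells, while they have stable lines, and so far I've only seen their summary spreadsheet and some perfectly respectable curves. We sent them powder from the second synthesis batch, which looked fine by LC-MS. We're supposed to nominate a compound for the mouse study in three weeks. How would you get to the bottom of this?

My first suspect is your SERT assay, where high transient expression could make the lead look weaker than it is. The NET values agree within ordinary variation between labs, so concentrate on the 3.6-fold SERT difference, and treat thirtyfold selectivity as unconfirmed for now.

1. Expression and uptake conditions are likeliest. Excess transporter can deplete substrate or free inhibitor and push uptake beyond its linear range. Try your usual SERT DNA amount, a third and a tenth, balanced with empty vector, and keep substrate consumption below 10%. An IC50 falling toward 250 nM would support this.
2. The protocols may differ. Serotonin above Km raises a competitive inhibitor's IC50, as can short preincubation with a slow binder. Match buffer, temperature and protein content, use substrate well below Km, and compare 10 and 60 minutes of preincubation. Less commonly, serotonin lowers an IC50 by driving SERT into an inward-facing state that the inhibitor prefers, so if they use much more than you do, test both concentrations side by side.
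3. The material may differ, particularly if your numbers came from batch one. A simple concentration error would shift both targets together, but a potent impurity or different stereoisomer ratio could change selectivity and escape routine LC-MS. Test both batches side by side, adding NMR and, if relevant, chiral HPLC if they disagree.

On the call, ask for their full protocol, raw data, Km values and reference inhibitor IC50s. If their SERT reference is also several times more potent than yours, that quickly points to the assay. Arrange to exchange cells and DMSO stocks immediately.

In week one, run the batch comparison and DNA titration, including citalopram and desipramine. In week two, have both labs test the same stock under one protocol, on both cell systems if possible, with your best two backups alongside. If disagreement persists, use binding assays or synaptosomal uptake as an independent check.

I'd include mouse transporters or mouse synaptosomes anyway, since selectivity can differ between species. Nominate in week three on the harmonized results and whether the expected unbound exposure covers NET while sparing SERT. If fivefold holds, advance a backup that meets the cutoff.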